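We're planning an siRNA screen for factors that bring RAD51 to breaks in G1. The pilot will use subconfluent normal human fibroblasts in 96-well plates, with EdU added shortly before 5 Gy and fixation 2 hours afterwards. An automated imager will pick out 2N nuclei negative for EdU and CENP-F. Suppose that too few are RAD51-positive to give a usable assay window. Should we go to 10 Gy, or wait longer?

Before enlarging that signal, notice that membership of your scored group is decided well after the stimulus. When a group is continually receiving arrivals, its rare positives may be individuals that were affected before they joined. Tuning for more positives can then mean tuning for more of those.

Your arrivals are newborn cells whose mothers were irradiated in G2 or mitosis. They carry no EdU, having made no DNA since you added it, and they satisfy every G1 criterion. Going to 10 Gy may well raise the signal, but probably through damage carried across division, and waiting gives more cells time to divide. Your screen could end up ranking any siRNA that slows proliferation as a G1 repair hit.

What I'd try next is a test of whether the cells you score in G1 were damaged there. At each dose, compare sham and irradiated wells in vehicle and in 50 ng/mL nocodazole, which prevents division. Add it 1 hour before irradiation and maintain it until the 2-hour fixation. Don't extend it overnight, since long arrest itself causes damage. Gate out mitotic and 4N cells, check that S/G2 cells retain their foci, and score about 200 G1 nuclei per set in three runs. The evidence is limited, but be prepared to lose the whole signal. Build the screen only on a sham-subtracted response that is still there with mitosis blocked.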